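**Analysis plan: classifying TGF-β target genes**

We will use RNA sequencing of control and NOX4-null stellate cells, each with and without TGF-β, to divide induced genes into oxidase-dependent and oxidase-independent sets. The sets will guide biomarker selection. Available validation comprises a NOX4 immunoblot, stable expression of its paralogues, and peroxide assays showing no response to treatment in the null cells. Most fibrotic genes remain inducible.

Classification will wait until suppressed output is demonstrated, because null cells can lose inducibility yet overproduce H₂O₂ basally through NOX1. Its expression can stay level while shared p22phox increases. We will compare unscaled rates, H₂O₂/(mg protein × hours), across all four arms and quantify partner subunits by immunoblot. We will also sequence null cells given NOX1 or non-targeting siRNA. Genes will count as independent only if induction survives while peroxide is measurably suppressed. Because reports of this compensation conflict, these controls will determine whether it occurs here.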